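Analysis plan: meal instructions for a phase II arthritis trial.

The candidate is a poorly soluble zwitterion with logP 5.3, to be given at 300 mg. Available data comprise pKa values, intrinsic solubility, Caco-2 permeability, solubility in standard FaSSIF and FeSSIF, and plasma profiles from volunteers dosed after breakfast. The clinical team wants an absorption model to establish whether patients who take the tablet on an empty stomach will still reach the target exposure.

The decision depends on fasted micellar solubility, which we will establish first. Standard media lack fatty acids. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and move fed solubility either way with pH, so existing data could make meals look unnecessary.

1. We will prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 and 3.75 mM. Matched versions will add oleic acid and cholesterol at 0.53 and 0.027 mg/mL (fasted) or 6.5 and 0.72 mg/mL (fed). Ethanolic stocks will be combined, evaporated and redispersed in phosphate buffer, or acetate at pH 5.

2. We will measure fasted solubility at pH 6.5 and fed solubility at pH 5, 6.5 and 7, recording final pH. Dilutions will accommodate fivefold shifts either way.

3. We will fit the standard and supplemented pairs separately, starting with fasted pH 6.5 and fed pH 5, using S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their partition coefficients, B is bile salt molarity, and W is 55.6 M. The equation has no composition term, so pooling would conceal the lipid effect.

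4. We will inspect residuals, especially the fasted one, locate failures using the remaining pH values, and vary S0 if it is uncertain.

5. We will measure permeability in fasted and fed media at matched pH below saturation. If micelles increase it, we will consider driving absorption with total concentration.

6. We will simulate both meal states with each coefficient set, provisionally preferring the supplemented one.

Matching the breakfast profiles cannot validate either set, because fed absorption may be permeability-limited. Evidence for this approach is confined to one compound, so we will report both predictions. If they straddle the target, dosing with food stays until fasted clinical exposure settles the question.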